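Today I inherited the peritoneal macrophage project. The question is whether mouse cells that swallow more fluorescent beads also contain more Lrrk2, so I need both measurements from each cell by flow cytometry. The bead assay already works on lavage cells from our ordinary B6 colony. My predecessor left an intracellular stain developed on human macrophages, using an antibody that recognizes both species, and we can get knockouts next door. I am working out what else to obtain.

Macrophages cultured from mice have roughly a fifth of the LRRK2 found in human ones. My B6 cells could thus look like knockouts with any clone, hiding a real relationship.

I need BAC mice overexpressing normal mouse Lrrk2 under its own promoter (JAX 012466) to reach human-like abundance. Within each bead-uptake gate, I will take their median minus that of knockouts stained alongside.

Evidence for lavage cells is lacking, so I will pilot both genotypes with nontransgenic littermates. Overexpression might itself affect uptake, and my report must say so.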